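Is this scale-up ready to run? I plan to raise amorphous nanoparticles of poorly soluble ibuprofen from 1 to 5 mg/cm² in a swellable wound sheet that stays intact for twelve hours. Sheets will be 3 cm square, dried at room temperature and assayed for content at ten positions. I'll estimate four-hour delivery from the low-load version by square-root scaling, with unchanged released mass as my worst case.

Best answer: Uneven drug distribution is what people usually raise, and your ten-position assay will catch that.

I'd question the worst case. It supposes that the response to a water-shy substance can only rise or flatten, when such substances sometimes do less in larger amounts. An oily antibacterial peptide can clear a circle of bacteria on agar at a low dose and clear nothing at a high one. The reason is unknown, but assuming a plateau gets it entirely wrong.

Your loading is the dose, and the drug leaving the sheet is the clear circle. If the curve turns over, both your estimates will be too high, and you'll approve a sheet that underdoses despite correct content.

Unchanged released mass is not a safe floor. Slowly disintegrating hydroxypropyl methylcellulose films can release fewer milligrams of amorphous curcumin when loaded more heavily, probably because it precipitates in the gel. Whether ibuprofen does so needs testing. Run 1, 3 and 5 mg/cm² together in enough medium to dissolve everything, and compare mass released per area. If it falls, assay the spent sheets and look for crystals by X-ray diffraction. Then try a faster-disintegrating matrix first, since that restores curcumin release where changing plasticizer or borrowing additives from low-load recipes fails.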